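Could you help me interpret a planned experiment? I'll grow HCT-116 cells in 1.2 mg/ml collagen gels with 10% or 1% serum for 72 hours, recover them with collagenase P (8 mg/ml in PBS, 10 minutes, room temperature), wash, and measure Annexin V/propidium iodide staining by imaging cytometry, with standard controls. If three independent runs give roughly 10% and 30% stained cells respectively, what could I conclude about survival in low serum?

The comparison assumes that recovery affects both cultures equally. Collagenase P contains other proteases, and 8 mg/ml is concentrated, so some membrane damage is possible. Equal damage would raise both readings without creating a gap, but it might not cancel if starved cells are more fragile or residual serum protects the better-fed ones. To explain the whole result, however, digestion would have to make an extra fifth or so of the otherwise healthy low-serum cells stain. Ten minutes at room temperature is short for inducing apoptosis, and a total of 10% in the high-serum arm shows that the procedure is not broadly destructive. Selective damage on that scale is unlikely.

The denominators also differ. Cells in 10% serum divide faster, diluting accumulated dead cells even if the death rate per cell is unchanged. As a rough estimate, three to four doublings in high serum against one or two in low serum could turn 10% into about 15%, and complete arrest could give a little over 20%. This could contribute to the gap, but is unlikely to explain all of it. Total cell counts per gel would show how much it matters.

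Finally, washing loses fragments and some dead cells. That loss should mainly affect the culture with more death, so it would tend to understate the difference.

The supported conclusion is that 1% serum reduces HCT-116 viability in these gels at 72 hours, with about 70% of recovered cells unstained compared with 90% in 10% serum. Most recovered cells therefore remain viable in low serum. These figures describe the recovered population, so they do not establish a tripled death rate or the fraction of seeded cells that survived. An increase in Annexin-positive, propidium-negative cells would support apoptosis, whereas double-positive cells could be late apoptotic or necrotic.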